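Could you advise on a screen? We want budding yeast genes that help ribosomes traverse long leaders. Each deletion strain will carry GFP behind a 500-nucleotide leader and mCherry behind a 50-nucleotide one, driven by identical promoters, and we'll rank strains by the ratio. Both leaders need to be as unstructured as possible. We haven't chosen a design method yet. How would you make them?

Sick strains with generally poor translation worry most screeners, but your internal ratio largely cancels that. I would think instead about comparing a lot of purpose-built sequence with a little. A strict design goal biases what the sequence is made of, so the larger version also carries more of any accidental signal, and a screen will respond to either difference.

Eliminating base pairs can load a leader with short cytosine-rich motifs reported to inhibit yeast initiation. Your GFP could get about ten times as many as your mCherry. Part of its apparent length penalty would probably be motif repression, and genes that modify that repression would be misfiled as scanning factors.

Bar those motifs from the first round of design, along with upstream start codons. If you lack a list, allowing no two cytosines in a row eliminates both implicated motifs, though this rule hasn't been tested. Give both reporters the same first 45 nucleotides and start context. Then evolve the long insert for low pairing across the entire mRNA, rewarding variety in short subsequences, and check the junctions. Design a second motif-free long leader independently, and retest your hits with it, normalizing protein to mRNA.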